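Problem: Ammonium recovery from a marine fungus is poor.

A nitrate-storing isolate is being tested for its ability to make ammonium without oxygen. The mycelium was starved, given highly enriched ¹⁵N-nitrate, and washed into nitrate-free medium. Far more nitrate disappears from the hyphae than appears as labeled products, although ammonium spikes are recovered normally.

Suspect unlabeled ammonium first. Starved hyphae may retain ordinary nitrate, whose consumption shows up in the total assay while its products go uncounted. A store that is half old nitrate halves the apparent recovery.

Extract triplicate portions of washed mycelium from the start of incubation, and measure what fraction of their nitrate is ¹⁵N. Divide the rise in each product's excess ¹⁵N by that fraction, then compare the sum with total nitrate lost. This holds while the fraction stays constant. Search for another pathway only if a shortfall survives the correction.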